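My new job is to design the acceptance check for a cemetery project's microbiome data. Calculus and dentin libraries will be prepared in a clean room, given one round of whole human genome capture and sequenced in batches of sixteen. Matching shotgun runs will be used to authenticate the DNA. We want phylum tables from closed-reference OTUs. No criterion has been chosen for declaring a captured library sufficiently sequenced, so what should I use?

Everyone will ask whether the DNA is really ancient, but that is already being handled with the shotgun runs.

I am being asked to certify material for a later use after it has been processed for a different purpose. The convenient quality measures in that position describe what goes into the analysis, and they can all look healthy while less comes out. Mine would be human percentage, fragment length and 16S count, whereas the tables need reads with OTU labels. A criterion built on those three could pass libraries that are too thin, and we might close the sequencing budget before finding out.

The fact I need is that this capture can roughly halve the assignment rate in calculus, even when the 16S proportion is maintained, human DNA stays below 1% and human fragments lengthen. I couldn't have deduced that, and its cause is unknown. Dentin fares worse, keeping perhaps 15–30% of its shotgun rate, so some of it may never be profiled.

I'll therefore accept libraries on assigned counts. For calculus, my provisional minimum will be about 1,700, a depth at which captured and shotgun phylum proportions remain similar. I'll request twice the shotgun depth to get there. In the first batch I'll log 16S proportion and assignment rate in separate columns, calculate our own captured-to-shotgun ratio for each tissue, and compare pairs at equal depth. Any library that falls short gets a duplication check before I order more reads.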